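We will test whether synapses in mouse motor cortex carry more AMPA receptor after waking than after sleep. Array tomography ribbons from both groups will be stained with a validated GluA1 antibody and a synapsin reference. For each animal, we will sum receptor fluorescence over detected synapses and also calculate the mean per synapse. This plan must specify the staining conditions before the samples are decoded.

We will first fix the dilution by detected synapses per volume, because missed synapses drop out of both outcomes. Colocalization is an insufficient guide: in cortical arrays, some validated glutamate receptor antibodies retain their synaptic fraction across a hundredfold dilution while detections fall roughly two- to eightfold.

Spare ribbons from both groups will receive working, 5-fold weaker and 25-fold weaker stains, checked against antibody omission and a shifted reference. Unless further dilution adds more than about 15 points of fraction, all animals will receive the weakest dilution that beats those controls and preserves density in both groups.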